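A yeast geneticist naturally assumes that a cell which has repaired a broken nutritional gene will grow without the nutrient. In some mutants, for reasons still unknown, correctly repaired colonies fail that test. Replicate plates can agree closely while all understating repair, which sequencing reveals.

An immunologist may likewise expect tumour-killing T cells to divide when shown the tumour. Some do not, possibly for lack of accessory stimulation, and repeating a division assay does nothing to measure their killing.

When a readout imposes a condition of its own, repetition reproduces the omissions.

**Worked case**

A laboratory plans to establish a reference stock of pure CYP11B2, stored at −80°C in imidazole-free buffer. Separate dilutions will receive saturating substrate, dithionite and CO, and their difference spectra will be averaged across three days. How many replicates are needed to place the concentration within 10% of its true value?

The condition imposed here, corresponding to growth or division, is that the heme be reduced. Dithionite reduces CYP11B1 only partly even at substrate saturation, and CYP11B2 also falls short. Extra replicates would narrow the interval around an underestimate.

The method must be settled first. Titrate about 1 µM ferric enzyme with 11-deoxycorticosterone, from 400 µM until the high-spin shift is complete, and use ε393 = 96 mM⁻¹ cm⁻¹. Separately, try the CO assay with 5 mM Cymal-5 and no substrate, which works for CYP11B1 but is unproven for CYP11B2. Absolute spectra should show a 448 nm peak without features at 392 or 420 nm.

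If conversion is complete and the estimates agree, choose the replicate number from their scatter. Otherwise replicate the 393 nm reading, stating that its general coefficient and possible inactive heme limit the accuracy claimed.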